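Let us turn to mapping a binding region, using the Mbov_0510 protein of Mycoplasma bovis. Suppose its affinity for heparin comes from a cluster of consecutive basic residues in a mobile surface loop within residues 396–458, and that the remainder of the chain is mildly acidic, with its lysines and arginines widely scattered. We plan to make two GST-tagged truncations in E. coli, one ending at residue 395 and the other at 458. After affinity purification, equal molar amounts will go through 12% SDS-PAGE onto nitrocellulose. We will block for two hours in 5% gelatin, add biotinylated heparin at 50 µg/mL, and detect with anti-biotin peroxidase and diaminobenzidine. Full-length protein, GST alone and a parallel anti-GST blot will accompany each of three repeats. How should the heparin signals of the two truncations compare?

The comparison depends on whether the basic cluster reaches the membrane intact and can still bind there. SDS, heating and reducing agent unfold the protein, which would matter if the site were assembled from distant residues. Here it is a consecutive run in an already mobile loop, so it needs little folding and should work once transfer and washing have removed most of the SDS. Unfolding could expose a false site in the shorter construct, but that would require another dense patch of positive charge. Scattered lysines and arginines in a mildly acidic chain are unlikely to hold polyanionic heparin through the washes.

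Expression and purification also expose the protein to E. coli proteases, which can clip flexible basic loops. The anti-GST blot would still detect a clipped product because the tag is at the other end. However, most of the longer protein would have to lose its cluster to erase the contrast. Partial clipping is more plausible, and the expected difference of roughly 7 kDa between the constructs helps to reveal it.

The remaining reagents could mainly contribute background. Gelatin may bind some heparin, but it would do so across the membrane and would not create a band in one lane. Biotinylation ordinarily leaves heparin's sulfated binding regions available. Anti-biotin could detect traces of the naturally biotinylated E. coli carrier protein, but this runs near 20 kDa, far below either fusion. GST alone checks the tag, while peroxidase and diaminobenzidine limit quantitation without obscuring a strong difference.

The truncation ending at 458 should therefore give a clear heparin band, broadly comparable to the full-length protein, while the one ending at 395 should give little or no signal, like GST alone. With similar anti-GST signals at the expected sizes, this supports the conclusion that residues 396–458 are required for binding.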